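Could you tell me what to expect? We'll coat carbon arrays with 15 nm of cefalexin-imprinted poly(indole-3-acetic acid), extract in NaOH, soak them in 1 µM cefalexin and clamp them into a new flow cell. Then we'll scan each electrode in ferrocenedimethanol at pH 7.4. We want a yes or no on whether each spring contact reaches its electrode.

You'll be declaring something sound from a response that is easily obtained, and such responses can conceal large partial changes. Yeast given far more glucose than it takes to kill them die despite otherwise protective mutations, possibly because the excess bypasses individual pathways. Similarly, your extracted film offers ferrocenedimethanol so little resistance that rebinding barely dents the peak. Anyone measuring cefalexin would need ferricyanide, which the film still obstructs.

That insensitivity will probably be present, but it misleads only when the partial change is what you're after. An open circuit carries no probe current, however readily the probe reacts.

Expect a clear peak from connected electrodes, whether or not drug is bound, and none from disconnected ones. Go ahead with ferrocenedimethanol, scan each channel once, and pass the contacts that give a peak.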